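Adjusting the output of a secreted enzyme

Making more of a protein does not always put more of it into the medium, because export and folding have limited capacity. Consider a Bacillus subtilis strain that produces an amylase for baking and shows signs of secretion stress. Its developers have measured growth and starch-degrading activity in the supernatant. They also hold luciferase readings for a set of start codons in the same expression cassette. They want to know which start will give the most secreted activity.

Randomize the start codon of the amylase gene itself, and select clones by secreted activity. Choosing from the luciferase readings assumes that a codon has a fixed strength. In fact, the ribosome also contacts the early coding region, which can fold with the RNA upstream. Changing the gene can therefore alter a codon's relative strength severalfold and reorder even the canonical starts.

Check the first codons for alternative in-frame starts that might mask the substitution. Amplify with primers fully degenerate at the three start positions, and verify base balance by sequencing the pool. The chance of sampling an acceptable variant among n clones is 1 − (1 − f)^n, where f is the acceptable fraction. If four codons would do, 48 clones give about 95%. Halos on starch agar provide a cheap prescreen. Assay supernatant activity and biomass beside the parent, then sequence and reconstruct the leaders for confirmation.

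Support for this approach comes from a few genes in E. coli. In Bacillus, test it by comparing several rebuilt variants' amylase protein levels with their luciferase ranking.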